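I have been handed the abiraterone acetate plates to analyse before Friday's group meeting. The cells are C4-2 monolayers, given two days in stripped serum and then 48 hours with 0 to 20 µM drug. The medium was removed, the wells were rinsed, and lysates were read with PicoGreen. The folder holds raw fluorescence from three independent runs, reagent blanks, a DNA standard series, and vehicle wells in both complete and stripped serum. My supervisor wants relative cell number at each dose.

These numbers arise when a dye binds double-stranded DNA in a lysate and becomes brightly fluorescent. More cells supply more DNA, which gives more light. No living cell has to do anything during the reading.

That matters because the drug and schedule give me pause. In androgen-deprived prostate monolayers, two days of abiraterone acetate can raise alamarBlue fluorescence without adding cells, apparently because each cell reduces more resazurin. Cell-free blanks miss the effect. If these were resazurin readings, I would want matched DNA measurements before saying anything about growth.

But these plates were read with PicoGreen, so DNA is what I already have. Reducing activity does not enter the signal, and the ordinary analysis will do.

1. I will subtract the reagent blank from every sample and standard.
2. I will fit the standard curve, check that the samples lie within its linear range, and convert the readings to DNA per well, allowing for any dilution.
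3. I will average the replicate wells within each run.
4. I will calculate relative cell number as treated DNA / stripped-serum vehicle DNA, keeping each run separate.
5. I will show the complete-serum vehicle as its own bar. Stripping lowers DNA per well by itself, so using that control as the denominator would credit the drug with the effect of the medium.
6. I will plot the mean and spread across runs against dose, treating each run as one independent observation.

I will label the axis as DNA content relative to vehicle and take the curve at face value. If it is nearly flat, then cell number changed little in 48 hours. If it falls, there were fewer attached cells, although I would need a death assay to attribute that to killing. I need no extra plates for Friday.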